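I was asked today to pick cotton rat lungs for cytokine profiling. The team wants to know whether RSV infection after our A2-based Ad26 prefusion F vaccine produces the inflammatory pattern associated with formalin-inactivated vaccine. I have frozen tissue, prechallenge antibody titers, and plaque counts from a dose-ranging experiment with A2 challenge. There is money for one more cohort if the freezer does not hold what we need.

I need lungs from seropositive animals with replicating virus, and I probably have almost none, because responders resist A2. Tenfold more A2 would scarcely help and could add alveolitis that muddies the profiles.

I'll request a cohort given 2×10⁵ to 6×10⁵ particles, mostly the former, then 10⁵ pfu of RSV B Wash 18537 at week seven. The mismatch only helps when immunity is marginal, since cross-protection takes over around 10⁶ particles. That range comes from a single vaccine, so I'll first check which dose of ours seroconverts about three quarters.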